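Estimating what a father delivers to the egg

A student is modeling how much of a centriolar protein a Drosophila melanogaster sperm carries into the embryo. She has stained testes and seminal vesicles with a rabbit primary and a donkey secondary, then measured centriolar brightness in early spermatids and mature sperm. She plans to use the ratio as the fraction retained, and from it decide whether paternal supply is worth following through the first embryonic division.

Write spot brightness as I = T + B, where T comes from the target and B from unwanted antibody binding. In early spermatids, B can be negligible. In mature sperm, most donkey and goat IgG secondaries bind this region unaided. Her ratio is therefore (T_mature + B_mature)/T_early, which suggests inheritance even when T_mature is zero.

It follows that she must remove B_mature by restaining both stages with a VHH nanobody or chicken IgY secondary. Since evidence for these is sparse, she should verify that secondary-only mature sperm are blank before modeling anything. Blank spermatids say nothing about B_mature.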